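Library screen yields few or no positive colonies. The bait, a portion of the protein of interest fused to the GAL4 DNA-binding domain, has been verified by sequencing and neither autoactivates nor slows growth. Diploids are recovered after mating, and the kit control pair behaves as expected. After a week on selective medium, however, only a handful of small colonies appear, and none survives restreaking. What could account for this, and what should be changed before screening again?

The likeliest explanations are that too few diploids were screened or that the bait is not presented in a functional form. The kit controls test neither, and the small colonies that fail restreaking are background.

1. Check library coverage first. Calculate total diploids from dilutions on -Leu/-Trp, aiming for at least one million and preferably several million, with mating efficiency above 2%. If numbers are low, titre the library and use a fresh aliquot with at least 2 × 10^7 viable cells. Mate with concentrated, freshly grown bait cells in 2× YPDA for 20 to 24 hours at 30 °C, shaking at 30 to 50 rpm, and look for zygotes before plating.
2. Confirm that the bait is made. Correct sequence does not guarantee stable protein, so blot for the GAL4 domain or epitope tag, using an alkaline or TCA extract. Better still, test a known partner, which also checks folding and nuclear entry.
3. Reconsider the fragment if it is absent or inactive. It may cut through a domain, omit the binding surface, or retain a signal peptide or transmembrane segment that keeps it out of the nucleus. Choose two or three new boundaries from a predicted structure, and try the GAL4 domain at the other end. If the protein is tail-anchored (a single transmembrane helix near the C terminus), also try it full length with GAL4 at the N terminus, since such fusions can work and some interactions need the anchor. Recheck each for autoactivation.
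4. Relax the selection. Going straight onto quadruple dropout or high 3-AT can lose weak interactions. Start on -Leu/-Trp/-His with little or no 3-AT, then transfer colonies to stricter plates.
5. Check that the library suits the bait. It should come from a tissue or stage that expresses likely partners, and PCR of about 20 random clones should show mostly inserts of varied sizes.

The diploid count and the blot will usually identify the problem within a couple of days. If a well-covered screen with an expressed bait is still empty, binding may require a membrane, modification or third subunit. Split-ubiquitin is then the better choice for membrane proteins, and affinity purification or proximity labelling for the rest.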